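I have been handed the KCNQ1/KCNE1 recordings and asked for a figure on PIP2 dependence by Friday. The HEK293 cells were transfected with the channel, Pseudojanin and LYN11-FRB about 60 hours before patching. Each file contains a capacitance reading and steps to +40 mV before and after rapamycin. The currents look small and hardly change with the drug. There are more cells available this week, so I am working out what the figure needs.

Calling this channel insensitive could get the answer backwards. Pseudojanin works before recruitment, and with its anchor it may already have erased nearly all the current. Other labs' findings conflict, so I must check our cells.

I need dead Pseudojanin plus anchor recorded alongside the active version, without rapamycin, at the same time after break-in. I will pick by fluorescence, keep nearly silent cells, and compute 1 − (mean active pA/pF / mean dead pA/pF). Any deficit goes into the figure first, and my drug ratios would then cover only the leftover current.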